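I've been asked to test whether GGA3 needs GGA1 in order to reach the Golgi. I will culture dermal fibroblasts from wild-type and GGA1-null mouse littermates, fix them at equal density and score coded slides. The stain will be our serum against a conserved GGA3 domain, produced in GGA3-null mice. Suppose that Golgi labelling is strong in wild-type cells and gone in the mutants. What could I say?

I would be deleting one protein and watching its close relative through an antibody. That leaves two routes to a lost signal: I have disturbed the target, or I have removed what the antibody was binding all along. The second grows more plausible as the target gets rarer, because even poor recognition of a common protein then accounts for most of the staining.

In mouse dermal fibroblasts, GGA1 is the common one, and GGA3 hardly registers on blots. So the wild-type labelling may well be GGA1 itself. Its disappearance would tempt me to invent a recruitment pathway, when all I could say is that the labelling depends on GGA1.

It is no defence that the serum donors expressed GGA1. Knockout mice can make antibodies against a retained paralog, at least as judged by blotting. I need to add GGA3-null fibroblasts, stained in the same session. If their Golgi is as bright as wild type, I am not looking at GGA3. I also need blots of all three genotypes for every GGA, with brain alongside. In brain, a band that survives GGA3 deletion, weakens in a GGA1 heterozygote and vanishes in the GGA1 knockout would show that our serum sees GGA1. In that case I'll try adsorbing it on purified GGA1 and retest it. If my fibroblasts show no GGA3, I'll ask the recruitment question in cells that do.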